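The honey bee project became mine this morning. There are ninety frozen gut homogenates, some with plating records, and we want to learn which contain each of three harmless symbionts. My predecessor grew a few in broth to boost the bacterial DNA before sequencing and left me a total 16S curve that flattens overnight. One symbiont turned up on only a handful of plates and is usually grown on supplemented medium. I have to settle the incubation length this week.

Above all, I need each symbiont's own qPCR curve from guts known to contain it. The overnight plateau reflects the dominant bacteria and could precede a rarer one's peak. I'll sample individual broths at zero and every few hours well past that plateau, plotting known negatives apart so they cannot flatten the trend. The fussy species stays in, because its needs in isolation may not hold in a gut mixture. I don't know that it will grow, but its curve will show me. I'll harvest when the targets are jointly highest and above the negatives.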